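Treating unlike candidates identically favours those best suited to the treatment. Lung alveolar cells taken from donors, for example, need supporting fibroblasts in a commonly used medium. Give those fibroblasts to alveolar cells made from stem cells, and they lose identity markers. An apparent shortcoming of the cells is then partly a product of the culture.

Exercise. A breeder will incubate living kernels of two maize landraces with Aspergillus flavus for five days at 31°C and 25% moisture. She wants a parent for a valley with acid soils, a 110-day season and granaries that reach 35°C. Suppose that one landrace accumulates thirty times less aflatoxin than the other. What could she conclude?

Solution. Two populations of different origin share one environment, so their difference may depend on that environment. The landraces correspond to the two cell types, and the incubator temperature to the fibroblasts. Calling the winner simply "resistant" could overrate it for the valley. The remedies differ, however. Each cell type can be cultured as it prefers, whereas both landraces must withstand the granary.

She could conclude only that it is more resistant at 31°C. At 35°C the fungus still makes plenty of aflatoxin, and a resistant landrace can become as contaminated as a susceptible one. Heat probably impairs the kernel's defences, though few lines have been examined. Before crossing, she should test both at 31°C and 35°C together, in two triplicate runs. If they converge when hot, she should keep that result, and seek more germplasm if both are heavily contaminated.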